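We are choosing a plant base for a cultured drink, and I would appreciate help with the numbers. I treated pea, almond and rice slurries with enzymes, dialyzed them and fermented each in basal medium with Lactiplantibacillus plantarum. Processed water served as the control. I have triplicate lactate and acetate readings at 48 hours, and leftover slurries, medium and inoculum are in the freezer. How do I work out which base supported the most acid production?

First recover the starting concentrations, because your final readings include any acid the bases brought with them. Dialysis does not guarantee its removal, and subtracting the water control would count it as bacterial output.

Thaw and assay each uninoculated slurry, the processed water, the medium and the inoculum. For each acid and base, estimate C(0) = slurry concentration × slurry volume fraction + the contributions from medium and inoculum, each scaled by its own volume fraction. Do the same for the control. Carryover is too poorly documented for a standard correction, so every base needs its own assay.

Next, calculate [C(48) − C(0)] for each base and subtract [C(48) − C(0)] for the control. Compare these net effects with their uncertainties, and state that the baselines were estimated.

If the leftovers are unusable, a repeat preparation gives a less reliable estimate. Without either, report final concentrations, explain that production cannot be separated from carryover, and leave the bases unranked. Next time, sample each flask as soon as you inoculate it.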